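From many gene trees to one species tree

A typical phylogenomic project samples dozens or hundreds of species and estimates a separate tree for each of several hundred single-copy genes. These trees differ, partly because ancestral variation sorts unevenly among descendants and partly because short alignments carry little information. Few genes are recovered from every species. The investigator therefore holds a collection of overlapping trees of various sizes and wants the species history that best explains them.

Before choosing software, measure the fraction of species each gene lacks and see where the gaps lie. For random gaps of 20–60%, use hybrid weighted ASTRAL, which improves on ASTRAL-III. That benefit can reverse around 80%, so from there upward run Asteroid and unweighted ASTER together with ASTRAL-III. Beyond 90%, ASTRAL-III may also falter, and adding Asteroid's splits to its search helps. For loci restricted to clades, choose support-weighted ASTRID. These boundaries are provisional, so compare weighted ASTRAL with ASTRAL-III between 60% and 80%, and always flag clades that differ among methods.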